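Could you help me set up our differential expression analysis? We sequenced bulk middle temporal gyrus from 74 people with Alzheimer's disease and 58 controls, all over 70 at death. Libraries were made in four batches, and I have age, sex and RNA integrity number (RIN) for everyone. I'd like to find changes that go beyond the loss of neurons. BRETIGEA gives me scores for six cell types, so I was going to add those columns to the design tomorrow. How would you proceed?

Genes that track a cell type's abundance should rise and fall together across bulk samples. In aged cortex, BRETIGEA's markers mostly do, with median correlations around 0.4–0.8. Its oligodendrocyte progenitor (OPC) markers reach only about 0.1, yet the software still prints a score. I would plan on dropping that column, after confirming the problem in your donors.

First, calculate the median Pearson correlation over all pairs of each type's top 100 markers, treating the figures above as rough guides. Don't correlate markers with their own score, since it was built from them.

Next, score each type from 50 markers picked randomly from its top 500, using 25 of 250 for OPCs. Do this 100 times and correlate the runs. Remove any type whose markers disagree and whose scores are unstable.

If only OPCs fail, fit this to normalized expression that has had no covariates removed:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

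Finally, refit without the cell scores for comparison. Expect adjustment to shrink many apparent neuronal decreases and glial increases.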